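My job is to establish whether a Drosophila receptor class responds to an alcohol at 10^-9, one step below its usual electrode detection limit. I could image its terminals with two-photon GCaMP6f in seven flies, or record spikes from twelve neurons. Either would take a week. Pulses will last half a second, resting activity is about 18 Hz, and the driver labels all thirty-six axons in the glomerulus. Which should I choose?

These options differ in how many similar cells contribute to each observation. When much of the noise arises within the cells, even a flawless measurement of one is limited, and a rougher measurement of many can do better.

I'd be comparing twelve neurons with 252. Assuming Poisson firing, σ is √(18/0.5), or 6 Hz. If the dose-response curve makes a 2 Hz increase plausible, d′ = Δr√N/σ gives 0.33 for a cell and 2 for the glomerulus. By trusting spikes as the final word, I could easily dismiss a real response.

I'll image, then. Terminal calcium can resolve a stimulus that averaged electrode records miss, with pooling the probable explanation. Support is thin, and correlated firing and optical noise will pull my estimate down, so I'll bracket the threshold on our rig. I'll take ΔF/F from all the labeled terminals together, average presentations per fly, and look for a signal above solvent that climbs with concentration. Projection neurons would provide confirmation. If the project moves on to drug effects, I'll need spike curves alongside the images, since GABA receptor drugs, for instance, can shift calcium at the terminal itself.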